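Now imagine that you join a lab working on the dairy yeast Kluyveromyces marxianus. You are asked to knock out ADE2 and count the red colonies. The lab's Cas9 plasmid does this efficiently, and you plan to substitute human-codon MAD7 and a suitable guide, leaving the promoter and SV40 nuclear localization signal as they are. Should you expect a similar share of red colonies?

You can't predict it from Cas9. In Komagataella phaffii, Cas9 edits well with SV40, yet human-codon MAD7 with SV40 gives few or no GUT1 mutants. The localization signal from that host's Set7 protein makes MAD7 far better, though how well it edits depends on the codon optimization. For your yeast, this is a risk to test. So copy a validated MAD7 sequence exactly, and build C-terminal Set7 and SV40 versions. Transform them side by side with the same guide, count the red colonies, and keep whichever edits better.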